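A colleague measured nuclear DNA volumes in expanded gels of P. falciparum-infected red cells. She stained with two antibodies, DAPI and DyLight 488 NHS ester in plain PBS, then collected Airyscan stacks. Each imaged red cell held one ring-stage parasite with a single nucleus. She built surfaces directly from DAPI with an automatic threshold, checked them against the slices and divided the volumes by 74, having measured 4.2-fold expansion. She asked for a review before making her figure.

The main question for this kind of analysis is whether a surface could contain several nuclei. That happens in segmented schizonts, where neighbouring DNA signals run together and ester applied in PBS shows dense organelles with little boundary contrast. There it helps to apply the dye in 3% BSA/PBS, which outlines the cell and nuclear membranes, and to subtract that channel from DAPI.

Here, every red cell contains just one nucleus, so there are no touching neighbours to separate. Her measurement also makes no use of membrane outlines. Direct DAPI thresholding is appropriate, and she has no reason to restain. Subtracting her existing protein-density channel could remove real nuclear signal.

Her scaling is correct as well, since 4.2 cubed is about 74, and she has already checked that the surfaces follow the staining. She should go ahead with the figure, label the values as expansion-corrected DAPI volumes, and give the threshold method, expansion factor and dye diluent in the legend.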